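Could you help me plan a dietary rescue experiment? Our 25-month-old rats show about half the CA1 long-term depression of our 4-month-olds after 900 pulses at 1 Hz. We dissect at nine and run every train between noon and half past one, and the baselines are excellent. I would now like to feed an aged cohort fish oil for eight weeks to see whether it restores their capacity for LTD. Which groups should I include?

First establish that there is lost capacity to restore. Your trains fall 3–4.5 hours after dissection, when LTD is still emerging and aged slices lag, so even matched schedules can yield a temporary gap. Repeat the comparison with trains between two and four o'clock, balanced across ages. That 5–7 hour window comes from one laboratory, so plot LTD against time since dissection, including later trains, and confirm that both curves flatten. If the gap persists, test both ages on both diets at the plateau. Otherwise, an apparent rescue at noon might only reflect LTD emerging sooner.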